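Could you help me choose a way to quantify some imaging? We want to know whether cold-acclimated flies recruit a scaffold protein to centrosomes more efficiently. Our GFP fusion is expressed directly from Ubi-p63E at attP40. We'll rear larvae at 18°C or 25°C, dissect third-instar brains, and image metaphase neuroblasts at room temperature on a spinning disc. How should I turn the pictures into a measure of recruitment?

Start from the fact that your treatment acts on the cells making the probe, as well as on the structure it labels. If a treatment increases the supply of a probe, its destination may brighten with no change in the ability to recruit it.

There is a specific reason to check. MSL1 and MSL2, expressed together from Ubi-p63E at 86Fb, are more abundant in females reared at 18°C than at 25°C, opposite to the familiar GAL4/UAS behaviour. The evidence is narrow and the cause unknown, so for your protein and site this is only a suspicion. If it carries over, though, extra fusion protein could pass for cold acclimation.

Record background-subtracted centrosomal and cytoplasmic intensities separately in each cell, and compare centrosomes between cells with similar cytoplasmic signal. A simple ratio could mislead if binding saturates. Also blot brains of the same sex and stage from both temperatures against a twofold dilution series, with wild-type brains to show the endogenous protein. Calculate R as fusion signal over loading control at 18°C, divided by the same quantity at 25°C. If R is near one, supply is unlikely to explain a difference. If the confidence interval for log R across independent rearings lies above zero, confirm your result by staining the endogenous scaffold in wild-type larvae at both temperatures.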